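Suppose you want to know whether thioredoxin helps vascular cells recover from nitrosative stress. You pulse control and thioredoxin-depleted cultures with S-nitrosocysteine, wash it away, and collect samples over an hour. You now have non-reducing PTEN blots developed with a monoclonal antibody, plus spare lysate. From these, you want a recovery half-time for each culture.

Fit the return of the reduced band, measured against total lane protein. Call that normalized signal R, calculate 100 × (1 − R_time/R_untreated) using each culture's own baseline, and find when the initial deficit has halved.

Why not use oxidized over oxidized plus reduced? Because this treatment can create oxidized PTEN that your antibody hardly sees. Both cultures could look recovered while much of their PTEN remains oxidized, and you would wrongly dismiss thioredoxin.

Now, a band can also return through new synthesis, so you must show that the protein was there all along. Remove excess alkylator, then incubate portions of lysate with vehicle, 20 mM DTT or 20 mM ascorbate, in the dark, for 30 minutes at 25°C. Finish with 100 mM maleimide in non-reducing sample buffer and blot together. DTT should flatten the whole time course. If ascorbate works on a known S-nitrosothiol but fails here, you are probably following a disulfide.

Run these controls for your own antibody, because we do not know how widely this detection problem applies.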